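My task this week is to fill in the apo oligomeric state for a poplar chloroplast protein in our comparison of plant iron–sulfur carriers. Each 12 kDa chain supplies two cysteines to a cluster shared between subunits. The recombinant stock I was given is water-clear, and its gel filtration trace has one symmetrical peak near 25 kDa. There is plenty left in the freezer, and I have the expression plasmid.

Most people would rerun it with fresh DTT and, if the peak stayed put, write down "dimer." That only rules out disulfides. A colorless ion such as zinc could be sitting in the vacant cluster site and tying every chain to a partner. I will leave the entry blank for now.

The key experiment is an overnight, room-temperature soak in 100 mM dipicolinic acid and 25 mM MOPS at pH 7.0. I will load soaked and unsoaked stock at the same concentration on one calibrated column, in degassed reducing buffer. Movement toward 12 kDa would implicate metal.

From the plasmid I will make the double alanine mutant and check its fold by CD. If those cysteines form the bridge, it should run as a monomer regardless of soaking. Finally, I will remove the chelator and supply iron and sulfide anaerobically with DTT. Only the wild type should gain a colored dimer peak.

If all three agree, I will enter "monomer, dimerizes on cluster binding." The metal would remain an inference, which elemental analysis before and after soaking could test.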